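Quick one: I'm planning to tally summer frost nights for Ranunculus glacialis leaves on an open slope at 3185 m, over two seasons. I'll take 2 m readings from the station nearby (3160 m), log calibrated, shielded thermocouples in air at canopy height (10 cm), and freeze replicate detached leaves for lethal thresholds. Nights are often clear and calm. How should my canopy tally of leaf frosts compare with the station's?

On clear, calm nights, leaves and ground radiate heat to the sky and then chill the adjacent air. Only part of that cooling reaches 10 cm, and less reaches 2 m. The 25 m elevation difference contributes only roughly 0.15 °C.

The loss of information comes at the sensor. A shielded thermocouple measures air and excludes the radiative cooling that the leaf experiences. Exposed leaves can be roughly 1–3 °C colder than the surrounding air, sometimes more. Stored soil heat and dew formation can reduce that gap, but summer minima at 3185 m often lie near zero, so even one degree can reclassify many nights. Comparing air minima with detached-leaf lethal thresholds would also overstate the safety margin, although a subzero leaf is not necessarily frozen or injured.

The canopy sensors will probably record more frost nights than the station, but their tally will be of air frosts and will still underestimate the number and severity of leaf frosts. To count those, attach fine-wire thermocouples to the undersides of several leaves with their natural sky exposure, and use those temperatures for both the tally and the comparison with lethal thresholds.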